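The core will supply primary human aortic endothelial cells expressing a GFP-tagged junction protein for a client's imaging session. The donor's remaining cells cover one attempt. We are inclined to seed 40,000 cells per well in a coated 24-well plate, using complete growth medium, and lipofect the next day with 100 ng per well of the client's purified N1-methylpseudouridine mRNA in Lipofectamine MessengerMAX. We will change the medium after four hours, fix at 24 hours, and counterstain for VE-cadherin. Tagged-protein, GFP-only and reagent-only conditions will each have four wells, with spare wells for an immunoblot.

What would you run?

Your choice of mRNA suits primary endothelium. It needs no nuclear entry, and purified, modified RNA at 100 ng is unlikely to provoke enough of an interferon response to disturb the junctions. I am not much worried about toxicity either, given the four-hour exposure and the reagent-only wells. Once made, the fusion could linger in the endoplasmic reticulum or lose its tag, but the GFP-only comparison, counterstain and immunoblot should expose either outcome. Fixing at 24 hours is a reasonable compromise between delivery to the membrane and declining expression.

My main concern arises before the RNA reaches a cell. Many complete endothelial media contain heparin, sometimes as part of the growth supplement. Heparin is strongly anionic, so it can coat cationic complexes, compete with the cell surface for them, or displace their RNA. Some of your dose could then leave with the medium change. I don't know your formulation, and the loss might be modest, but dim GFP-only wells would reveal it only after the donor's cells were spent. Serum itself is generally tolerated by MessengerMAX and needn't be removed.

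The protein also needs cell contacts in which to accumulate. Your seeding gives about 21,000 cells per square centimeter, which should approach confluence in two days if the cells grow well. A slow donor could leave gaps, making a sound fusion look mislocalized. That is easily judged by eye, so I would not spend scarce cells on a density series.

I would run your plan with the same dose, controls and 24-hour fixation. Check the medium's ingredients and, if it contains heparin, rinse the cells and use a heparin-free version for the four-hour transfection in every condition, returning to complete medium afterward. Transfect when the wells are roughly 80 to 90 percent confluent, even if that means waiting another day.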